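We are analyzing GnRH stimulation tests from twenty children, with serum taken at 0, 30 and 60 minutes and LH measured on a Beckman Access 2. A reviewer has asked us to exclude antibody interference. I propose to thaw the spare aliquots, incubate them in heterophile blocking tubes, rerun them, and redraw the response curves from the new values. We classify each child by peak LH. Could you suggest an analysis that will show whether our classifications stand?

Redrawing the curves from those reruns could turn a prepubertal response into a pubertal one, and you might conclude that interference had been hiding the true peak. Blocking tubes can themselves inflate Access LH. The typical sample scarcely shifts, yet a considerable minority rise by anything from double to roughly fortyfold, with no matching change on Roche Cobas. Large falls are uncommon.

I would answer the reviewer this way.

First, look for anti-mouse components in your reagent insert. The goat anti-mouse complexes on the particles probably interact with mouse antibodies in the blocker, though that explanation has not been proved. Their presence makes untreated serum on another platform your primary check.

Second, if you include the tubes, assay treated and untreated portions of the same thaw on both platforms. Add several sera known to be free of interference, since a lone control may happen to behave.

Third, display every treated/untreated ratio on a log scale. State the median, the range, and how many doubled or halved. Apply the Wilcoxon signed-rank test separately at each time point. It can be nonsignificant even when individual children have enormous errors.

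Fourth, derive a coefficient of variation from replicates at basal and peak concentrations. Flag differences above 2.8 times that figure, which is 14% if the coefficient is 5%.

Fifth, calculate the usual Access/Cobas ratio from untreated pairs, so that ordinary calibration differences aren't mistaken for interference.

Sixth, judge each flagged sample against Cobas. A rise restricted to Access suggests a tube artifact and must never replace a point on the curve or reclassify a child. A fall into agreement suggests that the original was affected, so revisit that classification.

Finally, follow up untreated discrepancies even when blocking changed nothing or raised the value. Ask the manufacturer about reagents for anti-goat or anti-alkaline phosphatase interference. Published experience is narrow, so name your tube product and report your own frequencies.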